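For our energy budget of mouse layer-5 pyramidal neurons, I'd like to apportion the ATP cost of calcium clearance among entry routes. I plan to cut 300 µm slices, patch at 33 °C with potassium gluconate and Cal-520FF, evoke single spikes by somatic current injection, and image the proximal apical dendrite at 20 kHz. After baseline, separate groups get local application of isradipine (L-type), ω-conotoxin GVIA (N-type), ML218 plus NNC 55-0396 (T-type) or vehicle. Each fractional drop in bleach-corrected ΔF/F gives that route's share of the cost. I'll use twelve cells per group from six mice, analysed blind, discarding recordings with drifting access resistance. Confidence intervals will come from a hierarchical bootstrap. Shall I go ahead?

Turning fluorescence into cost requires the signal to track the calcium that must be pumped out. Cal-520FF has low affinity, so saturation after one spike is unlikely, and its buffering should largely cancel in a within-cell ratio. The vehicle group covers rundown and continued dye loading. The exit route matters little, since the plasma membrane pump and sodium-calcium exchange each cost roughly one ATP per ion.

However, calcium also acts before it is cleared. In pyramidal neurons, calcium entering through N-type channels can open nearby BK potassium channels, which help repolarise the spike. Conotoxin may therefore broaden the back-propagating spike and admit extra calcium through the remaining channels, though results on this differ between labs. The measured change would be the lost N-type influx offset by that gain. It could be small, zero or even an increase, assigning a negative cost to a route that really carries calcium. Neither vehicle nor stable access resistance would reveal this, and the somatic spike could look normal while the locally treated dendrite behaves differently.

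Some calcium also enters through P/Q-type and R-type channels or comes from stores. That does not invalidate the design, provided the three measured fractions are not rescaled to total one. The remainder, though, would inherit any error from altered spike shape.

There is a substantial risk that the drops will misstate the shares, most plausibly for N-type channels, although the size of the error is uncertain. Before the full series, run a pilot with voltage imaging at the same dendritic site, before and after each blocker. Where the waveform holds, the drop is a reasonable estimate of that route's share. Where it changes, measure the share under voltage clamp with the baseline spike as the command, accepting it only if the dendritic waveform then stays fixed.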